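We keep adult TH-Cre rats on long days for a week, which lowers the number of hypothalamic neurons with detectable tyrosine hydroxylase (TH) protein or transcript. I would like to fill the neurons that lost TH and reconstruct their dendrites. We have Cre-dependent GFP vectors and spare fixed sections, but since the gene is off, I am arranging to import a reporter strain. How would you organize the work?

Stain your spare sections for Cre protein before importing anything. Neurons that recently lost TH may still hold enough Cre to recombine a vector. In long-day and control rats at the intended injection time, pair Cre with TH protein and, separately, TH transcript. Divide Cre-positive, TH-negative cells by all Cre-positive cells. If treatment raises this fraction while Cre counts hold, promptly inject a Cre-dependent herpes simplex vector and collect three days later. Support for this comes from neonatal mice, so let your stain decide. If Cre is gone, inject before changing the lighting.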